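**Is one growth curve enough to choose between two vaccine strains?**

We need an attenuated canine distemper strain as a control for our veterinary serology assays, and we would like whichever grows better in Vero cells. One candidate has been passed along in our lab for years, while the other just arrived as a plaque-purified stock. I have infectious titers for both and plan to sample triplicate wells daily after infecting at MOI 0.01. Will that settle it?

**Best answer:** It may not. Your older stock could carry defective interfering particles, which escape titration and can suppress growth even at 0.01. Run both strains in triplicate at MOIs of 0.001, 0.01 and 0.1, choosing 0.001 beforehand as the main comparison. At that dose, few infected cells also receive a defective particle at the start. If a strain falls behind only at the higher doses, suspect its stock and retest with an independent preparation. The threshold is poorly established and varies between stocks, so let the series show whether 0.001 is low enough.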